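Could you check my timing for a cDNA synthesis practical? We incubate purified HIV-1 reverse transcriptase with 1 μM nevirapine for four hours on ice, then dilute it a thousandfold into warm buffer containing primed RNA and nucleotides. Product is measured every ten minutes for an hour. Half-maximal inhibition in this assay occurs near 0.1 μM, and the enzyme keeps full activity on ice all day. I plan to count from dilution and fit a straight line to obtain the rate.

Go ahead with that plan. Lingering suppression is a concern when cells have had a long, high dose of nevirapine and only a medium change, leaving drug retention, particle survival and cellular responses uncertain. Your reaction contains stable purified enzyme, and dilution fixes the remaining drug at 1 nM. The expected relative rate is 1/(1 + 0.001/0.1), or about 99% of normal.

Take dilution as time zero, fit product against time over the linear range, and report the slope alongside that of your usual solvent control.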